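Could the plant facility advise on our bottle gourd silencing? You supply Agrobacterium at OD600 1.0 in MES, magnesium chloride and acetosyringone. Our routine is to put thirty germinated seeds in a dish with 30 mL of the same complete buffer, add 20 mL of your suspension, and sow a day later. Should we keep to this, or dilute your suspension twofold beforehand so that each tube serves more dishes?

People often fear diluting the acetosyringone, but your buffer already contains it. What caught our eye was a leaf-infiltration density appearing in a day-long treatment. Driving a process too hard can reduce its yield, and bottle gourd seeds left in bacteria at OD600 1.0 give only about a quarter as many silenced plants as those at 0.4, possibly through stress.

That loss requires an excess to reach the seeds, however, and yours never experience one. Adding 20 mL to 30 mL brings the dish to 0.4, which is the best density known for this soak. Halving it would give 0.2, where fewer seedlings are silenced.

Keep your routine. Use the tubes as supplied, mix in the usual volumes, soak for one day without vacuum or surfactant, and score your bleaching controls at about three weeks.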